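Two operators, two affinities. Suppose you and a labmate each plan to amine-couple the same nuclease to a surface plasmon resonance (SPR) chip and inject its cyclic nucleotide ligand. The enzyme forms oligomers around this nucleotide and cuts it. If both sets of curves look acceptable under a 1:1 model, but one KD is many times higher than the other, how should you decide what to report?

An SPR signal falls whenever bound material leaves, whether intact or in pieces. With the nuclease CalpL and cyclic tetra-adenylate, dense amine coupling lets neighbouring molecules assemble and cleave the ligand. The fit counts product release as dissociation, and binding looks about 50-fold weaker. Other oligomerising enzymes are untested, so regard both of your values as unchecked. Averaging them will not help.

Run the native ligand on one dense and one sparse surface, alongside an analogue whose resistance to cleavage you have confirmed by HPLC. Double-reference, fit 1:1 and compare.

| Result on the sparse surface | Action |
|---|---|
| Only the native KD falls. | Keep diluting. |
| Both KDs shift. | Investigate mass transport or avidity. |
| Neither shifts, and they agree. | Accept the KD. |
| Neither shifts, and they disagree. | Test for density-independent cleavage or altered analogue binding. |

Expect the first result if your enzyme assembles on the chip. Then halve the coupling concentration on successive fresh surfaces until the native KD levels off, and report that plateau with the analogue's KD.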